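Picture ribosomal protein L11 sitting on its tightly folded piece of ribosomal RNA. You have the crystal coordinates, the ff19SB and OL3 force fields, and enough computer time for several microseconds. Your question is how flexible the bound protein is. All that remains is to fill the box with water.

That choice can decide your answer. Polarizable O3P may start unraveling the protein within hundreds of nanoseconds, so inspect loops, termini and any metal sites before celebrating extra motion. Do production in fixed-charge water, and stay watchful there too. OPC can hold a complex for 500 nanoseconds, yet disrupt its interface or an intricate RNA fold over microseconds. We don't know how widely this happens. Therefore, run ff14SB/OL3 in SPC/E alongside OPC, follow interface and RNA tertiary contacts to the last frame, and question any flexibility that only one setup produces.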